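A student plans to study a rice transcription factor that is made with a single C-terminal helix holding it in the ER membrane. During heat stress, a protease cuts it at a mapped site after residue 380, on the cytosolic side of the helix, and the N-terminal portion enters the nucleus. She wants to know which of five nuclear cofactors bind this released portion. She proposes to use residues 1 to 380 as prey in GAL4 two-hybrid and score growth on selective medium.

Question 1. When can a soluble prey give a misleading negative?

It can mislead when it stands in for an intact tail-anchored protein. Lettuce LsNAC069 shows selective GAL4 interactions with its anchor present and loses them without the anchor region, including those confirmed in plant cells. Other anchored proteins may do likewise, so questions about the membrane-bound form call for an intact prey with a deletion beside it.

Question 2. Does that concern apply to this student?

No. Her subject is the released form, and her construct ends at the mapped cleavage site. The protein that meets these cofactors in the nucleus has already lost its anchor. Residues 1 to 380 therefore omit nothing that it possesses, and adding the helix would produce the precursor, which addresses a different question.

Question 3. How should she proceed?

She should fuse the activation domain to the N-terminus and place a stop codon after residue 380. With the usual empty-vector and unrelated-protein controls and an expression blot, she should test that soluble prey against all five cofactors on histidine and adenine selection, as planned.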